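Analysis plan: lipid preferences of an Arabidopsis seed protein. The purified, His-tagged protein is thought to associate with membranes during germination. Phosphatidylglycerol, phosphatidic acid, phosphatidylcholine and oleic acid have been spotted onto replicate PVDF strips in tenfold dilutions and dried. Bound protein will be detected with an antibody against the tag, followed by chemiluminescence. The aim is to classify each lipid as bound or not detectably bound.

Calls will come from strips blocked and probed simultaneously. Each dry strip will go directly into fresh 3% BSA in PBS with 0.1% Tween 20, already containing 3 µg/mL seed protein, and rock overnight at 4°C. Blocking beforehand can turn true binders into blanks, possibly by burying their head groups. Because support for this is limited, pre-blocked replicates will receive the same protein incubation and share one exposure with the others. A blank on those replicates alone will not count against binding. Positive calls will require confirmation by liposome sedimentation.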